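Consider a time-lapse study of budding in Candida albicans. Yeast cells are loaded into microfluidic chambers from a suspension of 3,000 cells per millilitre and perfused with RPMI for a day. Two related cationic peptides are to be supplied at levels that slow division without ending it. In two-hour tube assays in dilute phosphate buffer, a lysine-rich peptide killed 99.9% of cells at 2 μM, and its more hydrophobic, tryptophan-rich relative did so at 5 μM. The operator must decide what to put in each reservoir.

A hasty tenfold allowance for salt would put 50 μM in the second reservoir and could leave no dividing cells to film. Salt often disables a less hydrophobic peptide while merely weakening a tryptophan-rich relative. Sparse cells, long exposure and a milder endpoint can cancel that small penalty, so the relative may stop growth at its buffer killing concentration. The lysine-rich peptide may need some thirty times its own.

Set each reservoir separately. Check which peptide still kills in phosphate-buffered saline. Then test twofold dilutions from 0.4 to 100 μM in RPMI at matching density and duration, find the concentration that cuts XTT reduction by 90%, and start at one quarter to one half of it.

Without a pilot, give the likely salt-tolerant peptide one quarter to one half of its buffer value, here 1.25 to 2.5 μM. Give the other 8 to 15 times its value, here 16 to 30 μM. These guesses rest on little evidence, and flow changes peptide delivery. Confirm in neighbouring chambers that cells divide more slowly than controls and mostly exclude propidium iodide.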